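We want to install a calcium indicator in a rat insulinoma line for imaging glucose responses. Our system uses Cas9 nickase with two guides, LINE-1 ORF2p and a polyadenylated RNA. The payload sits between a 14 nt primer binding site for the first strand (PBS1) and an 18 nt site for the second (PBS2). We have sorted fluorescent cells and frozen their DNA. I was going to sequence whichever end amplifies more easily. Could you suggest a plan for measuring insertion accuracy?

Sequence both ends, and start building a template with both sites near 30 nt. ORF2p binds poly(A) preferentially and extends mismatched primers, so the genomic flap can apparently prime on the tail even when PBS1 matches perfectly. The flap need not be T-rich. With sites as short as yours, about half of PBS1 reads could be faulty while PBS2 is more than 95% clean. The indicator can still be expressed, so sorting will not remove these alleles.

1. Run the current and 30 nt designs side by side in independent transfections, recording insertion rate before sorting. The longer sites may bring PBS1 to roughly 80% clean at similar efficiency. Avoid jumping to 50 nt, which can lower efficiency.

2. Amplify and sequence each junction separately. Keep gel cuts and analysis windows broad enough for insertions of tens of bases and deletions of 40–80 bp. Taking only the expected band would discard the errors you need to count.

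3. For each junction, calculate accuracy as indel-free reads divided by all quality-passing reads.

4. Align the most frequent faulty alleles against the complete RNA, including its tail. Tail priming brings in the stretch between PBS1 and the tail, often with an A/T run or a second copy of PBS1. Tally deletions separately, as they may have another cause.

5. Where tail-derived insertions dominate, favor a longer PBS1. If other errors persist, test different guides. Choose the final design on accuracy and insertion rate together.

6. After any redesign, examine both junctions again, because payload deletions can appear beside PBS2. Use long reads spanning the insertion to confirm that the indicator is intact.

The length guidance has a narrow basis in human cells, accuracy varies by locus, and tail priming is an inference from junction sequences and enzyme behavior. Let your own comparison settle the design for this line.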